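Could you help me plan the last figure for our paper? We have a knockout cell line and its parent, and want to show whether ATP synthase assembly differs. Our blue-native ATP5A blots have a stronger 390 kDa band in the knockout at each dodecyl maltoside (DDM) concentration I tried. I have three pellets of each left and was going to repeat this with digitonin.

Spend those pellets on high-resolution clear-native PAGE and make that your figure. Coomassie G-250 alone can sometimes shear off F1, producing your 390 kDa band, and a digitonin repeat would still contain it.

Keep detergent-to-protein ratios equal, load with glycerol and Ponceau S, and use a Coomassie-free cathode buffer containing 0.05% deoxycholate and 0.02% DDM. Estimate assembly as holoenzyme ATP5A divided by the lane's total.

Evidence for the artefact is only qualitative, so also run one knockout extract both ways. Excess F1 that persists without Coomassie supports a real defect.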